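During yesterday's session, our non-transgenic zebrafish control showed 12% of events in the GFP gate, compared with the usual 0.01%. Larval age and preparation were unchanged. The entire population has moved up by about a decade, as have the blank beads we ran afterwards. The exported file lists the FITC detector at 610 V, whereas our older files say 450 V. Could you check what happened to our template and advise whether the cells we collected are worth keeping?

The FITC voltage is almost certainly the explanation. Going from 450 to 610 V gives roughly a tenfold gain on a typical photomultiplier, and the matching shift in blank beads rules out your larvae. With the gate left in place, ordinary autofluorescent cells fell inside it.

I can't inspect your template or the instrument logs, so I can't tell how it changed. Most likely someone saved over it, or the experiment inherited another set of instrument settings. Ask the operator to compare the saved template with yesterday's experiment and that day's QC report.

Treat the collected cells as heavily contaminated. If true positives are normally 1% of events, for example, they would make up only about 8% of that gate. I would proceed as follows.

1. Check the voltage and gate recorded for the sorted sample itself. If it was run at 450 V, or the gate was moved above the shifted control before collection, the cells may be fine.
2. Overlay that sample and yesterday's control. The excess of gated events in the transgenic sample gives a rough estimate of purity. Check the top of the axis too, since real positives may be off scale.
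3. If the cells are still alive and needed for culture or imaging, re-sort them with a viability dye and a corrected gate. If they are bulk lysate collected with the old gate, repeat the sort rather than paying for libraries. Index-sorted single cells can be rescued by choosing wells above the control's range.
4. Restore 450 V, check the other detectors and compensation against a good file, and run beads and non-transgenic cells. You should return to about 0.01%. If the beads remain high, have the facility run its instrument QC.

Keep a protected master template, and record the negative control before every collection, with an agreed stopping point such as 0.1% in the gate.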